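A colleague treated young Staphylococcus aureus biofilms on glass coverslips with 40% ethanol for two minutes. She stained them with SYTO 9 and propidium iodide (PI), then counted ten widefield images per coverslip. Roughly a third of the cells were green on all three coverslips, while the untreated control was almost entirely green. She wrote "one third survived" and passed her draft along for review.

Change that to "at most one third of imaged cells survived, and at least two thirds were damaged", provided extracellular PI staining is minor. Cells that have apparently lost their nucleic acids give PI nothing to bind, yet retain a SYTO 9 rim that PI does not replace. Your microscope blurs these rings into healthy-looking dots, and neither matching coverslips nor your control excludes this. Reports of rings vary between labs, so examine your own green cells with structured illumination. Move any hollow ones into the damaged count and recalculate.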